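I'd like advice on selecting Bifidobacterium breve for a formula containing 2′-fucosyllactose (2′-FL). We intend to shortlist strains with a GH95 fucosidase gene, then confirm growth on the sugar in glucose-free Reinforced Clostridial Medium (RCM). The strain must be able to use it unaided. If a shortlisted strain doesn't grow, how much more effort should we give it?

Give it one proper retest, then let the genome decide. Clostridium perfringens can appear negative in RCM while consuming 2′-FL in yeast-Casitone (YC) medium. That isn't established for B. breve, but it warrants checking.

Use YCFA without its fatty acids or regular sugars as your YC. Incubate for 48 h with and without 1% 2′-FL, including a cell-free blank and a known consumer. Assess supernatants by thin-layer chromatography beside 2′-FL, lactose and fucose. Sugar loss with extra growth or acid shows use. Otherwise, if the consumer depleted it, write "use not detected" with the conditions.

Your shortlist is the bigger weakness. Some B. breve strains have an intracellular GH95 but nothing to carry 2′-FL to it, so they cannot grow on it alone. Their negatives say nothing against the medium. Look for both a secretion signal peptide and a fucosyllactose transporter, including its binding protein. Try more media where an intact gene comes with either, and remove negative strains with neither from your shortlist.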